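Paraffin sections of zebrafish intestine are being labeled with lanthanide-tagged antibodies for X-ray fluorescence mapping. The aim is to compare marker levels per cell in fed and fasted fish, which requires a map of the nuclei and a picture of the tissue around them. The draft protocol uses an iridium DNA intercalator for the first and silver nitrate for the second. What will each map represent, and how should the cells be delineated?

Start with what the detector reports: how much of an element lies in the beam, however it got there. Iridium and silver have well-separated signals, but an iridium map represents nuclei only while the iridium stays with DNA. Silver nitrate applied after the intercalator can form flakes containing both metals, even at 10 µM.

As a simple model, let F be the amount of flake over a cell, and let a and b be the signals it contributes per unit:

Measured Ir = nuclear Ir + aF

Measured Ag = tissue Ag + bF

If flakes land independently of the true staining, they add ab × Var(F) to the covariance, pushing the correlation upward without any biological cause. More seriously, deleting the silver map leaves aF in the first equation, where it can pass for a nucleus. The remedy must therefore come at the bench, by leaving silver out.

1. Wash the antibody-labeled sections twice in Tris-buffered saline (TBS).
2. Give them ten minutes in intercalator and five in TBS.
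3. Dip briefly in doubly distilled water and dry overnight at room temperature.

The outline must now come from antibodies. No single marker is likely to cover the gut, and a raw average would favor the brightest, which leads to the remaining steps.

4. Select cytoplasmic, membrane and matrix channels that stain zebrafish tissue well.
5. Transform each to (intensity − low)/(high − low), with low and high at its 0.5th and 99.5th percentiles.
6. Clip to between zero and one, average, and segment using this image with the nuclear map.
7. Overlay the channels and calculate Pearson correlations of per-cell means. Iridium should track an independent nuclear label, such as tagged histone H3.

The model explains the consequences but cannot supply a correction, because the extent, chemistry and concentration dependence of flake formation are not established.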